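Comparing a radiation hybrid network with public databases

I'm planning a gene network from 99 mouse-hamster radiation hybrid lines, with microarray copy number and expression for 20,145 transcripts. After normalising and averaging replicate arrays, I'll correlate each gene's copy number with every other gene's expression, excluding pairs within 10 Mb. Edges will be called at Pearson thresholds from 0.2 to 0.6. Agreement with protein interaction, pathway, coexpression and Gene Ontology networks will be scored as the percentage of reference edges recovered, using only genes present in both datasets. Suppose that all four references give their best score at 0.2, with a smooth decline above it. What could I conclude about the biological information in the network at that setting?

I'll start with what happens to the score as the threshold moves. Every edge called at 0.6 is also called at 0.5, and so on down to 0.2, while the number of reference edges stays fixed. Lowering the threshold can therefore only maintain or increase the percentage recovered. Nothing penalises a false edge, and a network joining every eligible pair would score best of all. Shuffled data would also peak at 0.2 and decline smoothly against all four references, so their agreement adds no support.

Could the chance contribution be small enough to ignore? With 99 lines, the standard deviation of a null correlation is about 0.1, so an absolute correlation of 0.2 corresponds to a two-sided P of roughly 0.05. Across about 400 million ordered pairs, I would expect roughly 19 million to pass by chance. If either direction counts as a match, that recovers roughly 9% of any reference without any biology, or about half that if only positive correlations count. At 0.6, chance recovery is close to zero. Network size alone can therefore produce a large decline. Restricting the comparison to shared genes and excluding nearby pairs are sensible, but neither fixes this.

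I could conclude only that 0.2 gives the largest network. It may contain real biological information, but this pattern shows neither that it does nor that 0.2 is the best setting. I would instead compare recovery at each threshold with that from networks rebuilt after permuting the cell line labels of the expression matrix relative to copy number. That preserves both the linkage between neighbouring genes and the correlations among transcripts. I would report fold enrichment and its empirical significance alongside edge counts and estimated false discovery rates, counting only eligible pairs. A clear excess over that null would be evidence of biological information, and the best enrichment may well fall at a stricter threshold.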